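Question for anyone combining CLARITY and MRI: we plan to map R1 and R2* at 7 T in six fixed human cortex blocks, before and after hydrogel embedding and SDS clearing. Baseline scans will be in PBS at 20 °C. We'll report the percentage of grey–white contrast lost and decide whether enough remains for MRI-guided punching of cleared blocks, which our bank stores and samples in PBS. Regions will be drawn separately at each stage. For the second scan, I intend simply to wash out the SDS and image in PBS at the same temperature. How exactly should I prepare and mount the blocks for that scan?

What leaves the block during clearing? Mostly lipid, along with some protein and perhaps iron. Myelin lipid drives much of the contrast, so I expect a large loss. That is what you are measuring, so it is no flaw.

What goes in? Hydrogel, water and SDS. The block may swell, diluting whatever contrast remains. Should I shrink it back or use an index matching medium? No. Your bank punches in PBS, so that is the state that matters. Another medium would change relaxation and spoil the baseline comparison.

Could SDS stay behind? It leaves thick tissue slowly and can precipitate with cold or potassium. Ordinary long, warm washes should handle that.

Does swelling misplace the regions? You redraw them, so it should not. If the boundary becomes too faint to draw, that itself tells you MRI guidance has failed, though the percentage will be less certain.

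I am fairly confident your plan is sound. I would wash each block in a large excess of PBS with 0.1% Triton X-100 at 37 °C, rocking gently. Allow two to three days for blocks a few millimetres thick, and longer for thicker ones, changing the solution twice daily. Follow with plain PBS for a similar period, until the size is stable. Use the baseline recipe.

Then transfer each block, submerged, into degassed PBS in a plastic container wide enough to avoid squeezing it. Hold it lightly with plastic supports, clear of the walls and any air. Match its baseline orientation to the main field, since white matter R2* depends on fibre direction. Tease off bubbles, fill completely and seal. Let it settle at 20 °C, reshim, and scan in PBS with the baseline sequences.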